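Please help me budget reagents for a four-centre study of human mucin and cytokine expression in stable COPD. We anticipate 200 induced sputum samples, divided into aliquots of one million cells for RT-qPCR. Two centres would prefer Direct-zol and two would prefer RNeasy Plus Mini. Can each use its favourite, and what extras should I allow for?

Buy RNeasy Plus Mini for everyone, plus mixed 0.5 and 1.0 mm ceramic beads. Eliminator columns alone leave bacterial DNA that passes for RNA by absorbance. My money is on bacteria outlasting the lysis buffer. Have each centre vortex cells with beads in that buffer for 5 minutes, spin, and put the supernatant through the eliminator column. Bacterial DNA then becomes undetectable by endpoint PCR. Direct-zol needs several DNase rounds even with beads, and repeated digestion gives higher Ct values. Budget for beads and a bacterial PCR check, with DNase only as a reserve.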